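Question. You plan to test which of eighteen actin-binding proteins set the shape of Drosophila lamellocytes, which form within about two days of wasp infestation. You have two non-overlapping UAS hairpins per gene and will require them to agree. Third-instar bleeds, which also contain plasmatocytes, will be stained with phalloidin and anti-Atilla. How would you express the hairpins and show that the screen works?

Model answer. Off-target silencing is the usual objection, but requiring agreement between unrelated hairpins largely answers it.

The harder problem is that a protein must be removed from a cell that develops rapidly. Blocking synthesis lowers protein only as the old supply decays, so beginning in the cell's precursor probably gives fuller depletion.

The natural choices here, atilla-Gal4 and msnF9-Gal4, begin only during differentiation, and so risk making necessary genes appear dispensable. The familiar blood driver HmlΔ-Gal4 is off in lamellocytes altogether.

Use Tep4-Gal4. Though usually classed as a progenitor driver, it is also active in lamellocytes, where its reporter signal exceeds that of atilla-Gal4. It depletes protein in these cells and spares plasmatocytes.

Validate the screen with frl, Rac2 or Cdc42 RNAi, which makes lamellocytes stellate, against luciferase RNAi. Do not use WAVE or Arp2/3, whose loss happens to leave lamellocytes looking normal. Spread cells for one hour on glass coated with 0.5 mg/ml concanavalin A, and calculate circularity as 4π × area / perimeter². Before accepting a negative, stain for the target where an antibody exists. Signal should largely vanish from lamellocytes and persist in adjacent plasmatocytes.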